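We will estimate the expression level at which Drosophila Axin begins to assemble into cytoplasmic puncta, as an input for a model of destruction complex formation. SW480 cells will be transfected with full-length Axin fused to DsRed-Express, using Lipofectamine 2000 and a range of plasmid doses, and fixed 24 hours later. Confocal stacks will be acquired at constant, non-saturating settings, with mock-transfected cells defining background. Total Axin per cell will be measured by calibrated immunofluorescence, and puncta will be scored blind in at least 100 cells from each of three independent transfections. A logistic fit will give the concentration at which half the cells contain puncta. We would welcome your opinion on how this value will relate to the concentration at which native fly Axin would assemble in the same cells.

The measured threshold transfers to native Axin only if the fusion has the same tendency to assemble. Axin forms puncta through weak, reversible head-to-tail polymerisation of its DIX domain, aided by contacts with partner proteins. Such assembly is very sensitive to the number of binding sites on each particle.

The tag changes that number. DsRed-Express matures faster and is more soluble than the original DsRed, but it remains an obligate tetramer. A weakly dimerising tag might matter only at high local concentration, whereas DsRed subunits associate tightly throughout the relevant expression range. Each assembling unit can therefore carry four Axin molecules, allowing DIX filaments to be cross-linked and weak contacts to reinforce one another. This is a large change in the very property being measured, and a shift of severalfold or more is plausible, although its size cannot be calculated from the design.

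Nothing in the calibration cancels it. Immunofluorescence counts Axin molecules without reporting their oligomeric state, mock cells correct only background, and every plasmid dose carries the same tag. A clean, reproducible logistic curve would still describe tetramerised Axin. Even diffuse fluorescence from DsRed-Express alone would not clear the tag, since the effect requires its combination with Axin's own interactions.

The truncated APC and endogenous human partners in SW480 cells could also influence assembly. However, they are shared by both sides of this comparison, so they mainly limit extrapolation to fly tissue.

The fitted midpoint will most likely underestimate the concentration at which native fly Axin assembles in these cells, and it should not enter the model as the native value. The titration should use untagged Axin, with puncta and concentration both measured by the calibrated immunofluorescence already planned. If a fluorescent fusion is needed, a monomeric tag such as mEGFP should be checked against that untagged curve.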